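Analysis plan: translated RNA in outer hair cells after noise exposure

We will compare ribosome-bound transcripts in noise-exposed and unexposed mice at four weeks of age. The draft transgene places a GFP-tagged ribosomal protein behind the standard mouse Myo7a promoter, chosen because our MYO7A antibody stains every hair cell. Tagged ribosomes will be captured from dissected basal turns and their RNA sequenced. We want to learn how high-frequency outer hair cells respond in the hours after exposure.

We will replace the promoter before making mice. It follows only the canonical Myo7a isoform, so it is strong in inner hair cells, weak in apical outer hair cells and essentially off in basal ones, whose MYO7A probably comes from another start site. Our libraries would therefore mainly represent inner hair cells. Instead, a prestin Cre driver will activate the tagged protein from a CAG construct with a loxP-flanked stop cassette. Before sequencing, we will confirm the tag's distribution at four weeks, scoring inner and outer hair cells separately in each turn.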